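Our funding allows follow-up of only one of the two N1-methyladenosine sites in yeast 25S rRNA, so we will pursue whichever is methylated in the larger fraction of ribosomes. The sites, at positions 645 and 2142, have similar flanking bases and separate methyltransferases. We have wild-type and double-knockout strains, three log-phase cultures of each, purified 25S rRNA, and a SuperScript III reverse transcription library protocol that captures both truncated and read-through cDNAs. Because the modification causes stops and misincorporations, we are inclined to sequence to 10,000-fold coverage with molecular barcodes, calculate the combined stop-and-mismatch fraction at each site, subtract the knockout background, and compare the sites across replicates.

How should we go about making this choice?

The stop-and-mismatch fraction is roughly the methylated fraction multiplied by the probability that SuperScript III leaves a detectable mark. The enzyme sometimes reads through N1-methyladenosine and inserts the correct base, so ranking the sites requires that probability to be nearly equal at both.

Similar flanking bases help, but the enzyme contacts a longer stretch of template, and local folding and nearby modifications can affect its behavior. Truncated and read-through cDNAs also differ in length and ends, so their relative recovery can vary by site. Suppose one site is 95% methylated and detected 75% of the time, while the other is 85% methylated and detected 90% of the time. We would measure about 71% and 77% and choose wrongly. Since most yeast rRNA modifications are nearly complete, the true gap could easily be smaller than this bias.

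The double knockout removes the background from unmethylated RNA, but it tells us nothing about how efficiently a methylated base is detected. Replicates would reproduce the same bias. Sampling noise, in contrast, is negligible, because 10,000 independent molecules give a standard error of at most half a percentage point, and barcodes handle amplification duplicates.

Heat and alkali can also rearrange N1-methyladenosine to N6-methyladenosine, which reads as ordinary adenosine. Both sites share a tube, so any such loss should lower them similarly and is unlikely to reverse their order.

Unequal detection is therefore the risk that matters, and we can be fairly sure sequencing alone cannot settle a close contest. We should base the choice on direct measurement, isolating a fragment around each site by oligonucleotide protection and nuclease digestion, then quantifying N1-methyladenosine per fragment by liquid chromatography and mass spectrometry against nucleoside standards. The knockout should go through as a blank. If the sites are indistinguishable across the three cultures, we should call a tie and let biological interest decide.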